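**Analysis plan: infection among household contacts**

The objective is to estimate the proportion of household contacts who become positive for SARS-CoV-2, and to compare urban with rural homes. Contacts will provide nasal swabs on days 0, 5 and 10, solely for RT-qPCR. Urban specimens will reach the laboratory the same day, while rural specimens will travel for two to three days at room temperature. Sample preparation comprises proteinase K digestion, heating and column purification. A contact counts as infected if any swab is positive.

**Specimen requirements.** Proteinase K will be present from the moment of collection. Adding it at accessioning would expose rural specimens to nasal RNases for longer, so lost weak positives could masquerade as lower transmission. Each tube will therefore be issued holding 1 mL of 0.4 mg/mL enzyme in nuclease-free water. This solution remains active without refrigeration and will expire two weeks after preparation.

Within three days of swabbing, sealed tubes will receive 30 minutes at 37°C and 30 minutes at 75°C before purification. Infectious handling will apply until inactivation is validated.

**Verification.** Support for these holding times is sparse and excludes hot transport. Before enrollment, pooled nasal fluid containing intact virus, including a level near the detection limit, will be held in fresh and aged tubes for zero, one and three days at the worst expected temperature. Loss against an RNA stabilizer reference will be estimated as 2^ΔCq. Paired patient swabs will also be assessed.

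**Estimation.** Positive proportions will be compared with confidence intervals that account for household clustering. Negatives from expired or overdue tubes will be treated as missing.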